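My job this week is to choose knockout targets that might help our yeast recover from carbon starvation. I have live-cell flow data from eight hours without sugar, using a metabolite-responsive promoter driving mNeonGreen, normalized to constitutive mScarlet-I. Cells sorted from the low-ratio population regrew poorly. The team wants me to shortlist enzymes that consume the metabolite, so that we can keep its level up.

The whole shortlist depends on low ratio meaning low metabolite, and I can't assume that. Starvation drives some cells strongly acidic, and those tend to recover badly. Acid also suppresses mNeonGreen much more than mScarlet-I, even though the pKa values people usually cite are close. So pH could explain both observations with the promoter behaving identically throughout.

How large might that be? The fluorescent fraction is about 1 / (1 + 10^(pKa − pH)). With yeast pKa values near 5.4 for green and 4.0 for red, the ratio falls about threefold at pH 5. That's only an illustration, so I'll check by starving constitutive controls of each color.

Before picking genes, I need the sensor driving mScarlet-I, revalidated with a known stimulus and scored as red height over forward-scatter height in unbudded single cells. I'll replace mNeonGreen with constitutive pHluorin2, fit two Gaussians to its violet/blue excitation ratio at four and eight hours, and compare red/scatter between the groups.

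If the gap vanishes, these data don't justify knockouts. If it persists, I'll consider the metabolite, alongside growth differences.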